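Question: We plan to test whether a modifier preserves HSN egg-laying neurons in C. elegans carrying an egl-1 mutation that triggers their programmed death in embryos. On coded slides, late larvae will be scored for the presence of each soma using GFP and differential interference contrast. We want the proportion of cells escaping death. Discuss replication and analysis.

Model answer: A dim reporter could imitate cell loss, but the second optical method covers that. Counting missing cells also resembles assays that miss positives by requiring an additional response. T cells, for example, can recognise normal tissue without making the cytokine TNFα, probably because production needs stronger stimulation. In adult APOE4 worms, a cell count likewise overlooks surviving HSNs with misshapen axons.

Such undercounting requires a lesion that can leave the cell in place. Here the lesion is embryonic programmed death, whose corpses are cleared long before scoring. Presence is therefore the appropriate measure of escape.

Score both strains together in at least three independent cultures. Record zero, one or two HSNs per animal, and compare survival while allowing for clustering within animals and cultures.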